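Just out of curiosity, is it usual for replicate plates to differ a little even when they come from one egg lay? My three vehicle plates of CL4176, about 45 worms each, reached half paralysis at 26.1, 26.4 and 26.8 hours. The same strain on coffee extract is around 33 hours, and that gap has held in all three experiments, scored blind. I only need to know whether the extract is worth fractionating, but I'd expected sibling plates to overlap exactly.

Yes, that's entirely usual, and your plates agree well. Even genetically identical siblings differ in when they were laid, how fast they develop and how much Aβ they make, so samples of 45 will give slightly different medians. Plates also warm at slightly different rates after the upshift.

Your vehicle plates span 0.7 hours, while the extract delays paralysis by about 6.5 hours, roughly nine times as much, and it has done so in three blind experiments. I'd go ahead and fractionate. Run vehicle and whole extract alongside each batch, dose the fractions as equivalents of the starting extract, and include a recombined sample in case the activity depends on more than one component.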